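A weak signal can mean that competitors have taken what the target needed. A protein's binding to labeled DNA can vanish when excess random DNA is added, even though the protein strongly prefers a particular sequence. Sheer abundance possibly compensates for the competitor's poor affinity.

Similarly, the DNA-detecting enzyme Cas12a responds slowly amid unrelated DNA, because partial matches delay it. Some guide RNAs suffer more, probably by holding those matches longer. In both assays, the target is present but underreported.

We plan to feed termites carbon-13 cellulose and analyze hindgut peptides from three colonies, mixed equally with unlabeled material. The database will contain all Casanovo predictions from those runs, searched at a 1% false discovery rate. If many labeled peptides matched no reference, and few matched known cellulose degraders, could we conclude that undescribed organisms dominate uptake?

That inference reads a shortage of matches from an open competition, where rivals can conceal what is really there. Each spectrum, like a protein molecule above, is available to one partner. Wrong same-mass predictions, fitted to it, can defeat the true sequence and map to nothing. Known degraders could thus masquerade as unknown ones, so the conclusion would be premature.

Deleting those matches cannot recover the true peptides. Filtering before the search can, sometimes gaining more than it discards. For this community, check as follows.

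1. Keep predictions scoring above 0.99.
2. Search afresh at that cutoff and several others.
3. Inspect reassigned spectra. If competition was responsible, unmatched sequences should give way to reference peptides.
4. Use the cutoff yielding the most replicated labeled peptides from plausible organisms.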